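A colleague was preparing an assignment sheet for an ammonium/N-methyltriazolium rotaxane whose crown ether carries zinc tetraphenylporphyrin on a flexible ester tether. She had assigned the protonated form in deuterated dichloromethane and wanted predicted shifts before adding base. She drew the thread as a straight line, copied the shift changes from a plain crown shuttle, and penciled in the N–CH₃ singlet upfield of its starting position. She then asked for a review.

Move the predicted N–CH₃ signal to about 0.6 ppm downfield of its starting position. The upfield entry suits a plain crown, but the straight drawing hides what a tethered porphyrin can reach.

The protonated dication is probably the more tightly folded state, with the porphyrin already shielding the vacant triazolium. Base sends the crown onto that station and loosens the fold. The methyl can then lose more shielding from the porphyrin than it gains from the crown.

The sheet should also locate the ring independently. List changes of about +1.5 ppm for the triazolium C–H, +0.7 ppm for its adjacent CH₂, and −1.2 ppm for the CH₂ groups flanking the ammonium, where positive means downfield. If those appear, the ring has moved, and a downfield methyl is no reason to add more base.

Mark the methyl value as approximate. The folding explanation rests mainly on calculations, so the direction is firmer than the size or cause. She can check by switching the porphyrin-free analogue under identical conditions, where the methyl should move upfield.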